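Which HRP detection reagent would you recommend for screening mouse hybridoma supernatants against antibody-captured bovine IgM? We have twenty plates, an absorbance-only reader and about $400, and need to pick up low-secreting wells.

I'd use HRP-conjugated polyclonal goat anti-mouse IgG, Fc-gamma specific and cross-adsorbed against bovine serum proteins, with a high-sensitivity one-component TMB substrate. Jackson ImmunoResearch is a good source for the conjugate. Bovine adsorption matters because binding to the captured IgM would bury weak positives. Check for minimal reactivity with your capture antibody's species too.

At 50 µL per well, twenty plates need about 100 mL each of diluted conjugate and TMB. One vial plus 250 mL of substrate should be achievable for about $400, but check shipping.

Run a pilot with conjugate at 1:5,000, 1:10,000 and 1:20,000 against serially diluted immune serum, and choose the dilution that best separates weak signals from medium alone. Block with fish gelatin, since milk and some BSA contain bovine immunoglobulin. Incubate supernatants for two hours, develop for 15 to 30 minutes, stop with acid and read at 450 nm.

If sensitivity falls short, incubate supernatants overnight at 4°C before paying for biotinylated anti-mouse IgG and streptavidin poly-HRP. Retest hits on wells without IgM to exclude capture antibody binders.

If your capture antibody is a mouse monoclonal, this conjugate will light up every well, so switch to goat or sheep anti-bovine IgM for capture.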